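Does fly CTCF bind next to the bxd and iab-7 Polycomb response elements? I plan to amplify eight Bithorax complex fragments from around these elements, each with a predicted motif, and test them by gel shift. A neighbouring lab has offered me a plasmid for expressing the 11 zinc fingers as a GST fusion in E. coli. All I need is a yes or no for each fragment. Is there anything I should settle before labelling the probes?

Best answer: The 11 fingers of Drosophila CTCF fail to shift some Bithorax complex sites that the same mass of full-length protein does shift. With that plasmid, you could answer "no" for a fragment that CTCF binds. A positive control won't warn you, because the fingers bind other sites in the complex.

Express full-length GST-CTCF, which is active when made in bacteria, and begin with 0.2 μg per reaction. Incubate it with radiolabelled probes of 150–250 bp for 15 minutes at room temperature, in a zinc-containing buffer with poly(dI-dC), then run a cold 3.5% native gel. Score your fragments only if a known site shifts and both GST alone and an unrelated probe give nothing. If your neighbours have any negatives from their construct, regard those as undecided until they are repeated this way.

A shift lets you say "bound in vitro". To say that CTCF sits beside either element in cells, you will also need chromatin immunoprecipitation. For now, get the complete coding sequence and test all eight fragments with the whole protein.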